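Why might a stronger response tell us less? Stressed cells gather RNA and protein into granules. In prostate cancer cells given an androgen receptor blocker, knocking down the receptor delays this under mild stress. Severe stress abolishes the difference, probably by overriding the receptor's help. Conditions chosen to guarantee a response can leave it insensitive to what normally limits it.

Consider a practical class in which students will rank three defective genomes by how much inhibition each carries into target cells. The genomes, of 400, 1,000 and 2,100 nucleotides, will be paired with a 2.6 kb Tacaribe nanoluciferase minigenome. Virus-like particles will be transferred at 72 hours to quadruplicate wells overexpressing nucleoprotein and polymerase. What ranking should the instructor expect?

This design also guarantees a response, and so risks flattening the differences. The overexpressed proteins are its severe stress, and the defective genomes its knockdown. The longest genome should do little in any case, but inhibition by the shorter two will largely vanish as well, despite reduced minigenome packaging. The likely reason is that replication machinery is no longer scarce. Students would see something near a tie, and might call all three inactive.

The ranking should come from untransfected targets, with nanoluciferase providing the sensitivity. Before the class, establish that their control signal is clearly above background from producers without polymerase and weakens with dilution. Have students read the cells 72 hours after transfer and divide each signal by the control lacking a defective genome. The shorter two should then fall below one, while the longest stays close to it.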